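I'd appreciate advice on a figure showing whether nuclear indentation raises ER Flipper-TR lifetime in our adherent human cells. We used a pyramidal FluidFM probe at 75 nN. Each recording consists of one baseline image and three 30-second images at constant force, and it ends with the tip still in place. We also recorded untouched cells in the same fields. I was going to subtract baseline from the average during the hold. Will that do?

Yes, that subtraction answers your question. Pyramids complicate matters when images are taken after withdrawal from a deep indentation, because pulling out appears to stress the cell again and raises envelope and ER lifetimes further. Sharpened cylinders avoid this and load more locally, which suits recovery and drug studies. Your recordings end before the tip leaves, so withdrawal cannot have affected them.

1. Draw separate regions for the nuclear envelope, the ER and the contact site.

2. Extract the long lifetime from a two-exponential reconvolution, with the short component fixed within each image.

3. Average the three hold values and subtract the same cell's baseline. Plot the individual frames too, so that readers can see any creep.

4. Make the same calculation for untouched neighbors to estimate drift.

5. Compare the changes in indented and untouched cells, showing one point per cell and marking the independent dishes.

Label the result as the loading response to a pyramidal probe at 75 nN. An increase beyond drift is consistent with higher tension, although what the dye directly senses is lipid packing.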